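Enzyme assays on insect gut segments aim to locate wood digestion. Grinding a segment whole, however, includes wall enzymes that probably never meet the food. A midgut with an active wall can then outrank a hindgut whose contents are more active.

Vesicle preparations aim to reveal the RNA that cells export. From infected cultures, the pellet also contains virus particles, whose RNA is read as cargo. Both methods attribute to one compartment whatever is collected with it.

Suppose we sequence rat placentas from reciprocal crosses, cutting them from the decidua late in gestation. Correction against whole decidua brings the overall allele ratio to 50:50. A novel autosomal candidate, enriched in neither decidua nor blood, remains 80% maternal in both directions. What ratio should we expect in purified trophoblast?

The cut runs between interlocking tissues, so part of one will probably be measured as the other.

| Target | Collected with it | Inflated quantity |
|---|---|---|
| Gut contents | Gut wall | Digestive capacity |
| Vesicles | Virus particles | RNA cargo |
| Trophoblast | Bordering maternal cells | Maternal allele share |

Whole decidua dilutes those bordering cells. Genes peculiar to them can look harmless in the reference and escape a correction that works for most others. This probably happens in mice, and rats warrant the same suspicion.

The purified ratio therefore cannot be predicted. It could be 50:50, since maternal cells supplying 60% of a biallelic gene's transcripts give 80% maternal reads. Reciprocal agreement and clean enrichment filters neither make contamination unlikely nor establish imprinting.

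Use in situ hybridisation to look for transcripts on the maternal side, then measure alleles in trophoblast of verified fetal genotype. Until then, record the gene as unresolved.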